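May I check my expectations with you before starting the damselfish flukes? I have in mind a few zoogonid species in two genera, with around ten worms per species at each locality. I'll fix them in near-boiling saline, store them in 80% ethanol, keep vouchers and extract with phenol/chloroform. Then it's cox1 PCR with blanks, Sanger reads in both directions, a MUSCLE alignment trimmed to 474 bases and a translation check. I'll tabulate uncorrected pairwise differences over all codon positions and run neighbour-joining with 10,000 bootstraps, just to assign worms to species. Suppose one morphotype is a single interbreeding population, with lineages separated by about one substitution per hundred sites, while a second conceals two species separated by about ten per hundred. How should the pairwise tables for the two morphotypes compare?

Across 474 bases, one substitution per hundred sites amounts to about five changes, and ten per hundred to about 47. If the tables gave the wrong species count despite clean blanks, agreeing reads and intact reading frames, the fault would have to lie in something those checks cannot see.

One candidate is repeated substitution at the same sites, perhaps compounded by unequal base composition. Uncorrected distances miss such changes, and flatworm cox1 is AT-rich, with most variation at third positions. Even placing every change there, however, gives only about 0.3 substitutions per third position. Allowing for transition and compositional bias, a true 10% would appear as roughly 7–9%, while 1% would barely shrink. Erasing the gap would require most of the changes to be hidden, which is implausible at this depth. Close relatives also have little time to diverge in composition. These effects could disturb deep branches between genera, but species assignment does not depend on those.

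Another candidate is a nuclear copy of cox1 that retains its reading frame and creates a false cluster. It would have to amplify cleanly in place of the much more abundant mitochondrial copy in some worms only. That is unlikely, and nothing described points to it.

The tables should therefore differ clearly. The single population should show uniformly small values, around five differences or 1%, with some identical pairs and no large gap. Provided both hidden species are among the worms sampled, the second morphotype should show blocks of similarly small values within each species, separated by roughly 35–45 differences, or about 7–9%, between them. Neighbour-joining should recover one shallow cluster for the first morphotype and two strongly supported clusters for the second. The planned analysis is adequate for that purpose.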